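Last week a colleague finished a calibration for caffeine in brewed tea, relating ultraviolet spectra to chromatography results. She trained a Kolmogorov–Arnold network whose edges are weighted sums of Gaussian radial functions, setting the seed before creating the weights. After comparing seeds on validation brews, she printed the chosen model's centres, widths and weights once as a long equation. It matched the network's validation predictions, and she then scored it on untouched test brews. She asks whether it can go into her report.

Put the equation in the report as it stands, with its test score. There is no need to produce it again and again.

A single extraction would be a concern if she had trained B-spline edges and asked pykan to find elementary substitutes for them. Selecting and fitting those substitutes seems sensitive to tiny numerical differences, so even a fixed seed can lead to equations of widely differing quality. Her edges were Gaussian sums throughout training. The printed expression is the trained model written out, and printing it again would only copy the same numbers.

The rest of her procedure is sound. Agreement on the validation brews checks the transcription, and choosing the model before touching the test brews keeps the final error estimate honest.

She should supply full-precision coefficients, the seed, the spread across seeds and the input preparation, including the training ranges and the handling of values beyond them. The length of the expression is a normal cost of this basis, and an accompanying spreadsheet will spare readers from retyping it.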